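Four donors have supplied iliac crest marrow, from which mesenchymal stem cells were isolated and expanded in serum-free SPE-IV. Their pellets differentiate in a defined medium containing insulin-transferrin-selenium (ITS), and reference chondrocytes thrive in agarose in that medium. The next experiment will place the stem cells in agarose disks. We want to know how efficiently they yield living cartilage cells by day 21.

The telling detail is that these stem cells, raised without serum, have so far been induced only while packed together. The method follows from what the yield depends on:

Living cartilage cells = living cells × fraction of those converted.

Pellets suggest that the medium can drive the second term. They do not establish the first in agarose, where these cells can die by day 10, perhaps for lack of contact and anchorage. Chondrocytes do not establish it either, because they survive where the stem cells fail.

We must therefore protect survival without blocking conversion. Keeping 5% SPE-IV throughout induction does both. Its active ingredient is unidentified, so it does not follow that albumin-containing ITS+ would work.

1. Combine 5% SPE-IV with 1% ITS, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3 in high-glucose DMEM.
2. Suspend first-passage cells at 9 million/mL in 2% low-melting agarose, and culture 100 µL disks in 24-well plates.
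3. Renew the medium daily for three days, then at intervals of two to four days through day 21.
4. Assess the first term near day 10 by live/dead staining whole gels with and without SPE-IV. This also tests a dose supported by only one laboratory.
5. For the second term, treat each day-21 disk with 500 µL of 100 U/mL agarase at 37°C for one hour. Add fixable viability dye, label surface integrin α10, fix, permeabilize and label procollagen IIB for cytometry.
6. Divide live IIB-positive events by all live events. Roughly half of all released cells may be dead, possibly through handling, so cytometry cannot establish culture survival.

IIB defines conversion because α10 misses many converted cells, total type II collagen includes nonchondrogenic IIA, and matrix may not yet have been deposited.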